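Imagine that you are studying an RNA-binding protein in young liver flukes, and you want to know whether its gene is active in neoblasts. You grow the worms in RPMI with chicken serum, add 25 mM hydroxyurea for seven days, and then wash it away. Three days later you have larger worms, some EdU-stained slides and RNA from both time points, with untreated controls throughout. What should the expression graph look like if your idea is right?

Many of you will draw a V. Draw a line that drops and stays low. Those worms may be a fifth larger, yet expect their labelled nuclei to remain at roughly a seventh of untreated numbers. Growth has resumed without evident recovery of proliferation, so insisting on a V could eliminate a genuine neoblast gene. Divide expression by age-matched controls and ask whether it follows nanos and your slides. Do count those slides, because this prediction has little evidence behind it. Require rebound only at a dose where labelling demonstrably returns.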